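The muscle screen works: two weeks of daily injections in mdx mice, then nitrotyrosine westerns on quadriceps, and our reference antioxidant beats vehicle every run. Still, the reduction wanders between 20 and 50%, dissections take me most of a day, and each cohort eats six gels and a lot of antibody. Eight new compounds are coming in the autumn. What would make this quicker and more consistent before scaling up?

I'd standardize collection timing and replace the westerns with a dot blot, since you only need total nitrotyrosine and one membrane removes variation between gels.

1. Stagger final injections, including vehicle, so every mouse has the same interval before dissection. Nitrotyrosine can rebound between doses of a short-acting antioxidant, so daylong dissections may add wander. That's uncertain in muscle, so pilot reference against vehicle at 30 minutes, 4 and 24 hours. New compounds may need different intervals.
2. Take only quadriceps, alternating groups, with a second person freezing.
3. Validate the dot blot on old lysates against your westerns, starting with 1 to 5 µg in triplicate, normalized to total protein. Include dithionite-treated and secondary-only controls, and use a rabbit primary, since mdx muscle is rich in mouse IgG.
4. Put a dilution series of one pooled, aliquoted lysate on every membrane.
5. Match age and sex, and keep vehicle and reference in every cohort.

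Rerun past cohorts together first. If the reductions converge, the wander came from blotting. Otherwise, check collection times before using that spread to size your autumn groups.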